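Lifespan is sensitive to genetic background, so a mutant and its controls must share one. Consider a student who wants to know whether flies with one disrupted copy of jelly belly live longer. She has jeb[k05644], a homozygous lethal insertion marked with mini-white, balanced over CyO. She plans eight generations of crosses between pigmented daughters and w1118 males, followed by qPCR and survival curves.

Pigment shows only that some insertion is present. Without the balancer, recombination in females can separate an unlisted second insertion from the intended one. For jeb[k05644], orange marks the intended allele and red marks a second insertion, so keeping the reddest flies risks losing the mutation. Both are homozygous lethal, which makes lethality useless for telling them apart.

Compare flies of equal age and sex each generation, and found a line from every shade. Once the founders have bred, run a PCR with one primer in the transposon and one in jeb. Include a transposon-internal reaction, a genomic control and both parental strains. Keep junction-positive lines, cross until carriers give one pigmented shade, and genotype again. If none is positive, restart from the stock.

Then compare heterozygotes with wild-type siblings. A correct line may lose only about a quarter of its transcript, while a wrong line may even exceed wild type. These cautions rest on one stock, so for any other allele, let PCR determine which shade is right.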